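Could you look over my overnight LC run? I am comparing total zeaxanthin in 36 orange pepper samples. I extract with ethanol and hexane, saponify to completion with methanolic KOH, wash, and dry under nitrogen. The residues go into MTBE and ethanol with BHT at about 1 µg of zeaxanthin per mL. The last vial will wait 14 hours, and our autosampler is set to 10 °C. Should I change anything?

Keep the tray at 10 °C and run as planned. Cooling becomes a problem when extracts are rich in very apolar esters, such as zeaxanthin dipalmitate, which can lose much of their signal within hours, probably by crystallizing. Those extracts belong at 20 °C with an antioxidant. Your saponification has converted the esters to free zeaxanthin, and the solutions are dilute, so that concern does not apply. Use amber vials, randomize the peppers, reinject a pooled sample periodically, and quantify at 450 nm against your zeaxanthin standards.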